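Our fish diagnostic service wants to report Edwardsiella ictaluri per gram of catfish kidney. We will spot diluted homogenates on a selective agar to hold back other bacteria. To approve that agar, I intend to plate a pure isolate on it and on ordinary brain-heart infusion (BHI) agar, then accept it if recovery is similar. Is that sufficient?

Change your reference plate, because both media could fail together. E. ictaluri can grow in patches on plain BHI, probably because peroxide suppresses lone cells.

Cool both autoclaved agars to 45–50 °C and add fresh, filter-sterilized bovine liver catalase to 100 U/mL to restore individual colonies. Spot identical dilutions, then divide the selective count by the nonselective catalase count to obtain recovery. Keep catalase in the plates for kidney samples too.

This advice rests on one strain, so also plate your isolate with and without the enzyme.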